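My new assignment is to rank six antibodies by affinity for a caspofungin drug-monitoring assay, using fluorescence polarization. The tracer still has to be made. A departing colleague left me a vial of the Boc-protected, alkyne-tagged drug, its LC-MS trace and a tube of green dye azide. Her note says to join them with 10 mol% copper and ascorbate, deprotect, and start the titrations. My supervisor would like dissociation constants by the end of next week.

What catches my eye is the cluster of hydroxyls and amides that caspofungin retains after Boc protection. With tenfold more drug than metal, those groups could soak up the copper and leave me without any tracer. If I then titrated leftover dye, all six antibodies might look inactive.

So 2,2′-bipyridine goes in on the first attempt. I will use roughly 8 mM alkyne in DMF under argon, two equivalents of dye, and a premix of copper(I) iodide and bipyridine. I am guessing 0.2 equivalents of each, with 0.4 of ascorbate. After two hours at room temperature, LC-MS will tell me whether to heat to 60°C.

I want to see the alkyne fading and a dye-absorbing peptide peak at the two masses added together. Then I can run the C18 column, strip the Boc groups and repurify. Titrations wait until that is done.

The case for a ligand is modest, and labeling this drug has gone differently in different hands. One tiny parallel reaction without bipyridine will show whether it matters with my azide.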